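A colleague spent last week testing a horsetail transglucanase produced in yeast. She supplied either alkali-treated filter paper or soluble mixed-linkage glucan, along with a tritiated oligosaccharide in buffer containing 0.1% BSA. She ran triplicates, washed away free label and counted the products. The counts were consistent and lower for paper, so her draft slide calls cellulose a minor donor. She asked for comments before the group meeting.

A rate measured on paper reflects how many chains the enzyme can reach as well as how readily it uses them. With only 0.1% BSA, much of it may be stuck in place. Raising BSA to around 3% can markedly increase paper counts while leaving soluble-donor counts nearly unchanged. Her triplicates would all share this handicap, so the slide is premature.

She should rerun both donors in 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, wetting each 20 mg of paper with 20 µl. Improvement on both would suggest a stabilised enzyme, whereas improvement on paper alone would indicate a surface effect.

Because sticking is a likely but unproven cause, she should also check it. For each dose, enzyme should sit on paper overnight, kept humid and free of acceptor, before a six-hour buffer elution. The eluate's activity on glucan, divided by that of an otherwise identical paperless sample, gives recovery. An upward trend supports sticking.

Her revised slide should show both curves and the ratio at the least BSA that brings paper activity close to its ceiling.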